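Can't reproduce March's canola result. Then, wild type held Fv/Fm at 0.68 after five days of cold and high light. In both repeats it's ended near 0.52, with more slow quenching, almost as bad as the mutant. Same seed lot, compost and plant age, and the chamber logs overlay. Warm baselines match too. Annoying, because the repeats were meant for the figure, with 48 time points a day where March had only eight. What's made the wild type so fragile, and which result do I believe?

My best bet is the measuring schedule. Saturating pulses add few photons, but giving them more often than hourly can inhibit plants in cold, bright light, perhaps because damage outruns slowed PSII repair. That would explain the extra slow quenching despite matching warm baselines, though the limit for canola is uncertain. If each time point includes dark adaptation or an actinic routine, you've also changed the light treatment, and the chamber logs may not show it.

Provisionally believe March, as the less disturbed experiment, and settle it with one run:

1. Compare the protocol files for pulse intensity, duration, pulses per time point and dark periods. Repeated daytime darkening for much over two minutes can add its own stress.
2. Run both genotypes side by side for all five days with 48 points a day, eight a day, and baseline and endpoint only. Use about six plants per group, shielded from their neighbours' flashes.
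3. Finish with Fv/Fm after the same dark adaptation as in March. With a spot probe, also read a previously unmeasured patch.

If wild type falls to 0.52 only at 48 points, you have the cause. If eight matches endpoint only, use eight for the figure, at least an hour apart, staggering separate sets of plants if you need finer resolution. Otherwise, cut back further and use the weakest pulse that still saturates.

If every group ends low, check leaf temperature and light at leaf height, since both can differ from the logs. Either way, don't pool the repeats with March.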